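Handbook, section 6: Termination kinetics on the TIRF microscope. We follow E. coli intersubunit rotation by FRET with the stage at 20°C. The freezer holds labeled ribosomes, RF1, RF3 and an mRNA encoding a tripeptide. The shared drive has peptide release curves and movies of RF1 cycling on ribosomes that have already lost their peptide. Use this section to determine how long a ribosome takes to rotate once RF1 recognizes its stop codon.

1. Time the first RF1 binding on ribosomes still carrying peptidyl-tRNA. They behave as though a slow activation must precede rotation. Ribosomes that rebind RF1 are already activated, so adding release time (about 0.5 s) to the archived dwells comes out roughly tenfold short.
2. Hold the stage temperature steady. Expect about 30 s at 20°C, even with saturating RF3, but about 1 s at 30°C.
3. Record six minutes at 10 frames per second, with dye lifetimes near 300 s, because bleaching selectively removes long waits.
4. Omit ribosome recycling factor once, so you can score first and later bindings separately.
5. Titrate RF3 from zero and fit the mean wait to τ = 1/ka + (K + [RF3])/(k0·K + k3·[RF3]). Here ka is the activation rate, K is the RF3 dissociation constant, and k0 and k3 are rotation rates without and with RF3. Fix k3 by timing rotation from productive binding of labeled RF3, since the plateau gives only 1/ka + 1/k3.
6. Check that plateau against the bulk RF1 cycle time, because these planning values cover only short peptides and one stop codon.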